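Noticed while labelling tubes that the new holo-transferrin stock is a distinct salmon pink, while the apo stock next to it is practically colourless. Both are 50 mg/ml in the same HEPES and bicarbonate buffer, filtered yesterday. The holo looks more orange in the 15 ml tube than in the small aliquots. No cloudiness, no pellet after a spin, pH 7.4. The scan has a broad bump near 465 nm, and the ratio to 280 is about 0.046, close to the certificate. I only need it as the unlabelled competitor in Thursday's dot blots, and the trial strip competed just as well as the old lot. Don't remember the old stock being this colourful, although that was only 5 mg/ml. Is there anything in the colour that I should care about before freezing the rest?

No, that is how holo-transferrin should look, so go ahead and freeze it. The salmon pink comes from ferric iron bound at the two sites, which produces your broad band near 465 nm. Apo has no iron and so is practically colourless. A 465 to 280 ratio of 0.046 is what you'd expect for essentially saturated protein, and the clear solution and successful trial strip give you no reason for further checks.

The old stock was ten times more dilute, so it would have been only faintly tinted. The 15 ml tube looks more orange because you are looking through a greater depth of liquid, which shifts the apparent hue as well as deepening it.

Keep Thursday's portion at 4 °C. Snap-freeze the rest in single-use aliquots and store them at −80 °C, or at −20 °C in a freezer without automatic defrost. Use well-sealed tubes with little headspace, since bicarbonate buffers drift alkaline as they lose CO2. After thawing, mix gently before pipetting, because concentrated protein tends to form a darker layer at the bottom.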